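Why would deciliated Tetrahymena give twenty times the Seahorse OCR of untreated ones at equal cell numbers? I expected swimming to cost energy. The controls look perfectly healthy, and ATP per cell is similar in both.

Most likely the deciliated cells sink to where the instrument measures, while the swimmers stay out of reach. A 96-well Seahorse reads a temporary chamber of only about 2 µL at the bottom of the well. Settled cells are nearly all inside it, whereas swimmers spread through roughly 180 µL and tend to gather near the surface. That can easily produce a twentyfold difference between healthy cells with similar ATP. Regrowing cilia costs energy, but is very unlikely to cost that much.

To check, focus up through a well of each on an inverted microscope. Then try holding both groups at the bottom under a thin layer of about 1% low-melting agarose, applied near 30°C, with matching agarose blanks. Confirm that the cells stay down and the gel clears the probes. If position is responsible, control OCR should rise and most of the gap should disappear. Keep the time since deciliation fixed, because swimming starts to return within about an hour.

If you want the cost of swimming itself, use a Clark electrode or Oroboros, where the whole stirred suspension is measured. Include a mock-treated control and ideally cells slowed with a titrated dose of nickel, since deciliation also adds the costs of injury and repair.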